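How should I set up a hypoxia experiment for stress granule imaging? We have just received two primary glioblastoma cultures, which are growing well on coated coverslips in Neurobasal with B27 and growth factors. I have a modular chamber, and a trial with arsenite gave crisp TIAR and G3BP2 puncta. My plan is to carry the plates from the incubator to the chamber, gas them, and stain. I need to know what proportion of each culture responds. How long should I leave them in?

An hour may be plenty, provided that you change the medium first. Neurobasal has about 0.23 mM sodium pyruvate, which can stop hypoxia from inducing granules. Your plan could give nearly blank coverslips from cultures in which most cells are able to respond. Success with arsenite does not rule this out, and buying B27 without antioxidants will not solve it, since the pyruvate is in the base medium.

Here is what I would do.

1. Keep growing the cells as you are. About an hour before the experiment, rinse them and add serum-free, high-glucose DMEM containing glutamine but no sodium pyruvate. Read the label, as many DMEM bottles contain 1 mM. Handle your normoxic coverslips the same way.
2. As you load the chamber, pipette off half the medium so that there is less dissolved oxygen to lose.
3. Gas for ten minutes to bring oxygen under 1%. Plain nitrogen will do, though a mixture with 5% CO2 keeps the pH steadier. Allow one hour in total. For an established line, start with two hours and gas again halfway through.
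4. Fix the moment you open the lid. Just 15–30 minutes of reoxygenation can erase the granules.
5. Count only cytoplasmic puncta that have both of your markers. Cover around ten fields and no fewer than 100 cells per condition, with three replicates. Give the percentage of cells with granules and the number per positive cell.

The pyruvate effect has little published support so far, and the inhibitory concentration may differ between cultures. For each of yours, first run complete Neurobasal, pyruvate-free DMEM, and the same DMEM with 1 mM pyruvate put back, both inside and outside the chamber. That last medium distinguishes the loss of pyruvate from the loss of B27 and growth factors. Then use the briefest exposure that works clearly while normoxic cells stay free of granules.

If you also care how the cells behave in their everyday medium, retain the Neurobasal condition and state its pyruvate concentration when you write up.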